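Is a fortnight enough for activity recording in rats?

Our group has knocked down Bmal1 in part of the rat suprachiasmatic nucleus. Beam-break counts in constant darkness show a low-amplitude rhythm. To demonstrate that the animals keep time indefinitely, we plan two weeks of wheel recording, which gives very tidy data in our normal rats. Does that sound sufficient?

I would double it. Wheels do not necessarily tidy up a weakened rhythm. Mice without Bmal1 in vasopressin neurons typically stay faintly rhythmic in general movement, yet their running mostly loses its rhythm after 10–20 dark days. Even in mice the picture varies by lab, and rats may differ, so test it directly.

Keep the beams recording alongside the wheels. For each rat, including controls, compute chi-square periodograms over equally long initial and final stretches, since one overall test can conceal deterioration. Claim persistence only for the readout and duration you verified.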